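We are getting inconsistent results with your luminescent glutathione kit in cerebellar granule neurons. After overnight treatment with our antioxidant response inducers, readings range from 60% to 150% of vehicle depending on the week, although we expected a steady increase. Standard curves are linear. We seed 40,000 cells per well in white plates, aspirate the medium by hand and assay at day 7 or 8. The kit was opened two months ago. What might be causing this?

The likeliest cause is variation in how many cells remain in each well, since granule neurons detach easily during aspiration. Linear standards suggest that the detection chemistry is working. In order of likelihood, I would consider these causes:

- Cells are lost during handling. Use poly-D-lysine coated, clear-bottomed white plates, remove medium slowly from the wall with a multichannel pipette, and add reagent immediately.
- Cultures differ between weeks. Astrocytes contain more glutathione and respond more strongly to Nrf2 inducers, so standardise AraC treatment (typically 5 to 10 µM from 24 hours) and fix the assay day.
- Dose or timing varies. Electrophilic inducers deplete glutathione before it rebounds. Use single-use stocks, treat for exactly 24 hours, and dose into conditioned medium, because fresh serum can be excitotoxic.

To separate these, run vehicle and three inducer concentrations at 6 and 24 hours, using six inner wells each. Photograph wells before and after aspiration, and count live cells in matched wells. Bare patches indicate handling, death before aspiration indicates toxicity, and an early dip with recovery indicates timing. Include overnight 100 µM buthionine sulfoximine, which should lower the signal.

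If replicates agree but weeks still differ, stain each preparation for GFAP, as nearly pure neurons may barely respond. Replace the kit only if the standard curve slope has fallen substantially.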